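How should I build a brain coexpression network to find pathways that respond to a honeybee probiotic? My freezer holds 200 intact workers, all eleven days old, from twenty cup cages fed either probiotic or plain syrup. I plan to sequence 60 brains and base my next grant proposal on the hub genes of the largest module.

Cages produce a mixture of nurse-like and forager-like workers by day 8, even in darkness. That divide can involve around tenfold more brain genes than gut bacteria do, so your largest module might simply describe maturation. Before picking the 60, run GC–MS on each bee's cuticular hydrocarbons and classify the profiles against hive nurses and foragers. Shrunken hypopharyngeal glands and low weights support a forager-like label. Balance states between diets and adjust for state before building the network. Should the probiotic shift state frequencies, pick randomly and compare adjusted and unadjusted networks.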